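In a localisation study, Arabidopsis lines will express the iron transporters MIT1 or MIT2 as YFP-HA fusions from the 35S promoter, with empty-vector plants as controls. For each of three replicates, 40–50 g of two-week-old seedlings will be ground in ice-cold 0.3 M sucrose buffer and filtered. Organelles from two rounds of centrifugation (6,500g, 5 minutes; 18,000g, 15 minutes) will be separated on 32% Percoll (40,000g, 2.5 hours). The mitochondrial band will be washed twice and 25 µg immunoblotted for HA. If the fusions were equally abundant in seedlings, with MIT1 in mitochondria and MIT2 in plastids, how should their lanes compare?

Both fusions are membrane proteins, so each should travel with its organelle or with fragments of it. After grinding, mitochondrial MIT1 will mostly remain in the first supernatant, pellet at 18,000g and band in the Percoll. Your 6,500g spin is fairly hard and will discard some mitochondria in each round, but that mainly costs yield. Because you load a fixed 25 µg, it matters little provided you recover enough, which 40–50 g of seedlings should allow.

The more serious question is whether plastid MIT2 could follow along. Intact plastids, nuclei and most large thylakoid pieces will leave in the first pellet, while soluble material is lost in the supernatants and washes. Broken plastids also shed envelope vesicles, where a transporter would probably sit. These are light and largely stay in the 18,000g supernatant or, like residual thylakoids, settle above the mitochondria in the gradient. Some plastid membrane will still reach your band.

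To produce equal lanes, however, that membrane would have to be enriched as strongly as the mitochondria themselves. As a rough estimate, mitochondria make up 2–5% of seedling protein, so a reasonably pure preparation enriches MIT1 about 15–40-fold. Plastids account for something like half of seedling protein, so even 10–20% plastid contamination leaves MIT2 at less than half its starting concentration per microgram. Envelope carry-over several times greater than that would still leave a wide gap.

You should therefore see a strong HA band for MIT1 and a faint or undetectable one for MIT2, probably at least tenfold weaker, with no specific band in the empty-vector lane. A faint MIT2 band on a long exposure would be consistent with carry-over. Running total extract alongside, with mitochondrial and plastid envelope markers, would show MIT1 enriching with mitochondria and confirm that MIT2 was expressed but left behind.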